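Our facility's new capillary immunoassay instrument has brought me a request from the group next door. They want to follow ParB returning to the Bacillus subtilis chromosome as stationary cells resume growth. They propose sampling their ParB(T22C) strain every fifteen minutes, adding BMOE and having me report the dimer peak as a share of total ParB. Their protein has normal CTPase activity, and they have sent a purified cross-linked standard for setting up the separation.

The dimer peak counts gates that were closed during treatment, whichever instrument detects it. Closure is needed for loading but need not persist, and much of the ParB in partition complexes apparently sits open. Even with all parS sites present, I should expect a peak near background. A flat time course could therefore hide substantial loading, and better sensitivity would not recover the open molecules. Their standard only shows that I can detect a dimer.

They may suggest E78Q to enlarge the peak. That protein closes largely without parS, so I would then be counting clamps regardless of whether they had loaded.

I will ask them to keep normal hydrolysis and collect each time point for anti-ParB ChIP-qPCR. We will measure recovery relative to input at every parS site, its flanks and a distant locus, with a strain lacking parS as the baseline. If they need totals, we will integrate background-subtracted ChIP-seq signal over whole enriched regions, ideally with a spike-in. Imaging the fraction of fluorescent ParB in foci will check the timing independently.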